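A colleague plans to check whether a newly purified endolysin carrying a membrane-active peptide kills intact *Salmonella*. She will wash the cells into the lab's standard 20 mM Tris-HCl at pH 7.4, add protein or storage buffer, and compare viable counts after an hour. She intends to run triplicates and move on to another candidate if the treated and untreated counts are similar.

Expand the single buffer to four before rejecting anything: 20 mM Tris-HCl and 20 mM HEPES, each at pH 7.4 and 8.0. An active fusion can leave counts unchanged for 12 hours in her chosen buffer, yet kill when either the buffer or the pH changes. Triplicates would simply repeat that misleading negative. The behavior is established only for ENDO-1252/KL9P against one strain of *S.* Enteritidis in suspension, and its explanation is unsettled, but it is worth checking before abandoning a purified protein.

She should distribute washed cells among the four solutions at roughly a million CFU/mL. Spare protein can go toward distilled water and pH 9.0, which speeds killing by that fusion. Every condition gets the same enzyme concentration, say 20 µM, with as little salt from the stock as possible. Each also needs its own control containing an equal volume of enzyme-free storage buffer.

The one-hour endpoint can miss killing too. She should incubate at 37°C and plate at 0, 3, 6 and 12 hours. At each time, the log reduction is log10 of the control count divided by the treated count. Conditions that also kill the controls should be set aside, and positives repeated with independent cultures. A twofold dose series comes next, such as 2.5 to 40 µM in HEPES at pH 7.4 for 6 hours, as more enzyme does not always give more killing.

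To choose a routine for later work, she can compare the four conditions at 6 hours, in triplicate with controls. A consistent advantage of at least one log over her standard buffer justifies the full screen, though it reveals no mechanism. If her buffer kills about as well as the best, she can keep it. If nothing kills, she should finish the screen.

I would approve the revised plan: discard the candidate only if all conditions stay negative, listing them, and otherwise test it in its intended formulation.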